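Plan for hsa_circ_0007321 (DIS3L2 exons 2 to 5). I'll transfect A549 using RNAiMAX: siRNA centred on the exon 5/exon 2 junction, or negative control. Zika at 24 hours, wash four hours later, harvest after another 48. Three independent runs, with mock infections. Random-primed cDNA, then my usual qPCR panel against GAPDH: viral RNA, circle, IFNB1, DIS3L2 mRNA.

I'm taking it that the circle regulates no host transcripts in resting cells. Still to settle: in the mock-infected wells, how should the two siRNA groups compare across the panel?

Knockdown by siRNA was developed on linear messenger RNAs, and relies on an accessible, cytoplasmic target with a distinctive sequence. Exonic circles are generally cytoplasmic, and Argonaute cleavage needs neither a cap nor a tail. Only the junction is distinctive here, however, so could the siRNA also silence linear DIS3L2?

A centred guide matches only about ten consecutive bases at either exon end in the linear transcript, too few for efficient cleavage. Substantial silencing would require the neighbouring exon to continue that match by chance, which is unlikely. Seed pairing alone, outside the 3′ untranslated region, usually has little effect.

Random priming also copies the circle, so DIS3L2 primers lying wholly within exons 2 to 5 could register its loss as a fall in mRNA. That requires both this placement and an appreciable circle share of the signal, and does not affect an assay with a primer outside those exons.

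On the stated assumption, mock wells given the junction siRNA should show clearly less circle than the negative control, with essentially unchanged DIS3L2 mRNA and similar GAPDH Cq values. IFNB1 should be equally low in both, possibly near the detection limit. Viral RNA should be undetectable in both, so it has no meaningful fold change.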